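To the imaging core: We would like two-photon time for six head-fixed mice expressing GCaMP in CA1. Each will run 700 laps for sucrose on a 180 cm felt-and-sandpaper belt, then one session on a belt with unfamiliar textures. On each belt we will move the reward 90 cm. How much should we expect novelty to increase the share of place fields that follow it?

Reply: Your unfamiliar condition always comes second. Whatever an animal learns in one setting goes with it into the next, so a difference between them can reflect order as well as newness.

Here the share may rise from about a third of retained place cells to about half, and you would credit all of that to novelty. Yet CA1 can favour goal referencing on a second belt even once that belt is equally familiar. The evidence is thin, and labs disagree for unknown reasons, so check it in your mice.

Please book enough time to counterbalance the belts, finish the baseline before any exposure to the second, and test the second both on introduction and after 700 laps. Record about 100 laps on either side of each move. Add controls retested on the first belt, to cover time and repeated moves. A return toward baseline would support novelty, while a lasting excess over the controls would support history.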